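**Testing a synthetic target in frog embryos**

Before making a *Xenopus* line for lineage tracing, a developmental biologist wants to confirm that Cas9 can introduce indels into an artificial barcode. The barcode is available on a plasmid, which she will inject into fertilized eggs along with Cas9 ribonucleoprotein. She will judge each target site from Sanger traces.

Most people would lyse whole embryos and amplify the barcode. That can hide editing, because plasmid left in the cytoplasm probably stays intact and dilutes the edited nuclear copies. Instead, homogenize the embryos cold, pellet the nuclei, and spin them twice through a 1 M sucrose cushion (5,000 × g, 8 minutes, 4°C) before extracting DNA. Also use roughly double the ribonucleoprotein dose needed for chromosomal targets. This advice comes from limited zebrafish evidence and is untested in frogs, so check that nuclear DNA shows more indels than the cytoplasmic fraction.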